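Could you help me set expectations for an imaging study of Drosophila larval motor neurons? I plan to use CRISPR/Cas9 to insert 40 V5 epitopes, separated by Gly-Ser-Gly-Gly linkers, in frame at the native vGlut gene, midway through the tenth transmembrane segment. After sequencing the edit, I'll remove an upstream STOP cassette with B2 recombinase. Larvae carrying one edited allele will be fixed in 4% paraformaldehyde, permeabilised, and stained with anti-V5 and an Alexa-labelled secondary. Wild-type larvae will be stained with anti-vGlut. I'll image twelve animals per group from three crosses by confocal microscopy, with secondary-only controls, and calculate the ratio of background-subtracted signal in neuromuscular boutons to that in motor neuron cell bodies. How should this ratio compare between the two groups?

I picture a vGlut molecule being made after the STOP cassette is removed. Its helices enter the endoplasmic reticulum membrane one by one, until the tenth is interrupted by roughly 700 largely polar residues. At a tolerant terminus, that much flexible tag might simply trail in the cytoplasm. Here it splits a helix that needs about twenty continuous hydrophobic residues to cross the bilayer. I cannot see that segment inserting and packing properly, and the later helices may end up misoriented too.

Over the following minutes to hours, chaperones hold the misfolded transporter in the reticulum, and much of it is extracted and degraded. Very little should reach vesicle precursors and travel down the axon. Fixation then catches the surviving protein mostly in the cell body, where forty epitopes make it readily visible.

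Could the normal allele rescue this? It should keep the larva and its synapses working, but it cannot repair the tagged molecule, which is all that anti-V5 sees.

I therefore expect a much lower bouton-to-soma ratio in the edited larvae, with faint or absent bouton staining, while wild-type vGlut is strongly enriched in boutons. If degradation is efficient, both signals could approach background and make the ratio meaningless. To report normal localisation, I would move the tag to the cytoplasmic C-terminus and check that it complements a vGlut null.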